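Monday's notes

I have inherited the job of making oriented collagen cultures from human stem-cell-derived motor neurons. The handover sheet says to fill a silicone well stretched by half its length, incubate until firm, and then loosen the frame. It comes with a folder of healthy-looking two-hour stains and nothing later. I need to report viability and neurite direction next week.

Those stains cannot tell me whether the cultures lasted. Compressing set collagen can kill most neurons within three days, even rounded ones, probably because the network transmits stress. That evidence is qualitative and comes from hippocampal cells, so I must check mine.

My main change will be to loosen the frame while the collagen is partly liquid. Merely stretching less has no established safety.

I will coat shallow wells for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse, dry and stretch them by 30–40%. I will load ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml, wait about five minutes at room temperature, and release. Only then come 30 minutes at 37 °C and medium. Beforehand, I should image labelled collagen to find the earliest release that aligns our batch.

On day 3, I need live/dead and metabolic readings against unstretched gels. Separately, I will average cos(2θ) for fibrils and neurites at several depths, measuring θ from the perpendicular to the stretch. Zero means no net alignment, and one is perfect.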